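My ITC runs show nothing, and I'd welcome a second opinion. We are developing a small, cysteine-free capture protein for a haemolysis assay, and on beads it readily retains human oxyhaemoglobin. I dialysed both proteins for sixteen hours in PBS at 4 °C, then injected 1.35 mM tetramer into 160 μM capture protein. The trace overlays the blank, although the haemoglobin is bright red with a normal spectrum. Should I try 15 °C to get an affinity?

Leave the temperature for later, because those sixteen hours are the first suspect. At your concentration, oxyhaemoglobin without reductant can lose a low-micromolar interaction entirely. It generates superoxide and peroxide even when chilled, and these probably modify the contact residues. Colour and spectrum describe the haem and would not reveal that. Here is what I would do.

First, obtain unused stocks of both proteins. Reducing the existing samples may not bring them back.

Second, make the change that matters most. Add 70 μL of neat β-mercaptoethanol to each litre of PBS just before use, giving 1 mM, and dialyse both proteins against a large excess overnight at 4 °C. Make any dilutions with this dialysate.

Third, load roughly 1.3 mM tetramer (5.2 mM haem) and inject 2 μL at a time into your 160 μM capture protein at 25 °C.

Fourth, run the identical schedule into dialysate and subtract it before fitting. Diluted tetramers split into dimers, contributing heat of their own. Expect a molar ratio of 0.5 if each dimer takes one capture protein.

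Fifth, swap the orientation. Gel-filter fresh samples into matching buffer, which can lack reductant, and straight away titrate 600–800 μM capture protein into 20–40 μM haemoglobin. Correct with a capture-protein-into-buffer run. Solubility may limit saturation, and a roughly twofold difference in affinity between orientations need not alarm you.

Sixth, challenge your original and protected haemoglobin with a known binder. If only the protected material binds, you have traced the failure to preparation. Do include this, since the advice derives from one receptor system and oxidation has not been directly demonstrated. Nor are EDTA or other reductants established substitutes.

Finally, if the signal is still absent, try 15 °C to check for near-zero enthalpy, and test those same samples by pull-down or NMR.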